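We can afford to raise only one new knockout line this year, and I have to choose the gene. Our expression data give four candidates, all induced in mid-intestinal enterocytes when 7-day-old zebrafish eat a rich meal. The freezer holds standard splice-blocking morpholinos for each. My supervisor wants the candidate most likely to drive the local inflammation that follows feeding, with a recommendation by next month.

My ranking will only mean something if each gene is actually reduced at mealtime. Injecting eggs could make all four look dispensable, since little activity remains after a week. Fortunately, the pinocytic enterocytes of the mid-intestine take in enough unconjugated oligo from the water to give useful, partial knockdown.

On day 6, I will put sibling groups into 20 µM of each morpholino or its control, feed them 24 hours later, and maintain the baths until scoring. Long-lived proteins will need about 48 hours of exposure.

This approach has little validation, and unequal knockdown could distort my choice. Using fluorescein-tagged versions, I will sort positive cells from 50–100 pooled intestines per group and compare them with tagged controls by quantitative RT-PCR. Whole larvae would dilute the effect.

I will nominate the gene whose depletion most convincingly reduces inflammation, provided that a second oligo agrees, the effect follows dose, and fluorescent microspheres in the food show normal intake and transit. Candidates without a phenotype remain unresolved, because leftover protein may suffice.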